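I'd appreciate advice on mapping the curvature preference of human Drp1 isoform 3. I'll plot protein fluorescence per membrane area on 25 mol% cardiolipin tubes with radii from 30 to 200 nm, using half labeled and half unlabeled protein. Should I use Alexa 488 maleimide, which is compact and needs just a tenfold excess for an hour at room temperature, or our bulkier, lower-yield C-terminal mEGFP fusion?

Either way, you'll be reading the whole population's preferences from its altered half. If alteration spoils that half, the other can go on binding and remodeling normally, making the sample appear sound. Unlabeled Drp1 might coat tubes that your probe barely occupies, and you would wrongly report those radii as disfavored.

Size won't tell you which label is gentler. That Alexa procedure can all but erase lipid-stimulated GTPase activity and can damage binding. GFP carries a cost at either end too, but the C-terminal fusion can keep both functions, so I'd start there. Experience varies from lab to lab, so treat it as a candidate to be tested.

Check that it's soluble, then apply it to tubes without unlabeled protein and see whether it survives a wash after ten minutes. Compare its GTPase activity with wild type's at 1 µM protein, 1 mM GTP and 37 °C, with and without 100 µM lipid as 25% cardiolipin liposomes. Examine absolute rates, and discard it if stimulation is near onefold. If it passes, make your map with 0.5 µM each of fusion and unlabeled Drp1.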